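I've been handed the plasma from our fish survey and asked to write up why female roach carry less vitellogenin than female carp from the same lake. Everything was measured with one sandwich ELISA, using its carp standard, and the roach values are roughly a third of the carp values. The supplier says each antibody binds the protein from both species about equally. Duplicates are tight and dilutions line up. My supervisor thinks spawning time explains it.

Before writing about spawning, I need to know whether equal amounts give equal signals. The supplier tested each antibody alone, but my detector meets protein already captured, and possibly reshaped. A constant severalfold error would leave duplicates and dilutions looking perfect.

I'll purify both vitellogenins, measure them by A280, and run both dilution series on one plate in vitellogenin-free plasma. Then I'll read each species against its own curve. For roach, r = concentration read against carp / known concentration. If r holds across dilutions, I can divide the old readings by it. Only a surviving gap needs a biological explanation.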